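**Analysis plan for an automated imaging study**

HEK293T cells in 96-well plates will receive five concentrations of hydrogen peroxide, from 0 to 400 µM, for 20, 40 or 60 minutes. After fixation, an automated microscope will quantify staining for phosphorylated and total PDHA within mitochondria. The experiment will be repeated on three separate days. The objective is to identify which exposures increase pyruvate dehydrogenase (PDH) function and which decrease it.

**Primary measurement.** Staining will be interpreted only alongside enzyme activity. Peroxide can inhibit PDH through DLAT cysteine oxidation while inhibitory phosphorylation declines, so dimmer staining could be misclassified as activation. Because agreement between laboratories is incomplete, we will determine the relationship locally.

**Paired samples.** Each exposure will include a density-matched dish containing a coverslip. We will image the coverslip and prepare mitochondrial lysate from the remaining cells. Activity will be the pyruvate-dependent rate of NADH formation per milligram of protein, with 0.2 mM GNE-140 blocking lactate dehydrogenase. Both readouts will be divided by their time-matched untreated values. Neither will be described as cellular flux.

**Supporting measurement.** Parallel material will be reserved for PEG exchange, which detects reversible DLAT oxidation through immunoblot band shifts.

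**Decision rule.** Imaging will be accepted as a directional readout at exposures where staining and activity change oppositely. Wherever activity decreases with reduced or unchanged staining, we will classify PDH as inhibited, report the enzyme rates and test DLAT oxidation.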